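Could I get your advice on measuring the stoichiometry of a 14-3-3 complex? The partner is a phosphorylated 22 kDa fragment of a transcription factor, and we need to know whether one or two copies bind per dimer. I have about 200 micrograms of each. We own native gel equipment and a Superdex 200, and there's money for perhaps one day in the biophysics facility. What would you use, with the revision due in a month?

I'd spend the facility day on SEC-MALS, which should readily distinguish about 78 kDa for one copy from 100 kDa for two, assuming a 56 kDa dimer. Elution volume alone would mislead if your fragment is disordered.

Book now, and meanwhile confirm phosphorylation by intact mass or Phos-tag, since incomplete modification can mimic single occupancy. Titrate 0 to 4 fragments per dimer on a native gel, using 2 micrograms of 14-3-3 per lane, to find saturation. Don't count copies from band position, since a disordered fragment can slow the complex or form its own oligomers. This varies with protein and gel, so check fragment-only dilutions alongside.

On the day, run 50 micrograms of each protein alone, then 80 micrograms of 14-3-3 with three fragments per dimer, on an analytical Superdex 200 equilibrated overnight. An intermediate mass suggests dissociation or mixed occupancy. If your titration suggests weak binding, choose sedimentation velocity instead, which keeps excess fragment around the complex.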